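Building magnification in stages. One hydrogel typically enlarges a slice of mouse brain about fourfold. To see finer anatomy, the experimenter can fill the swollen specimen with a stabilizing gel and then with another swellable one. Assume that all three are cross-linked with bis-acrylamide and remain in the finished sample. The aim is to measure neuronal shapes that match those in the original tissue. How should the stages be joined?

The stages should be separated by a quench, which makes the expansion of mouse brain more faithful. Support for this practice is accumulated laboratory experience, without a quantitative side-by-side test.

It is tempting to regard a finished gel as a passive scaffold needing only a rinse. In fact, partly reacted cross-linkers leave pendant vinyl groups that washing cannot remove and that can take part in later polymerization. Their destruction by radicals is one proposed reason for the benefit. Another is that warm persulfate and additional washing relax the gel or remaining tissue.

The quenching bath contains 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water and no monomer. The denatured, expanded first gel is gently agitated in it at 37 °C for 2.5 hours. It then receives a 30-minute water wash at 37 °C and another wash at room temperature. Once the stabilizing gel has been cast and washed, the whole treatment is repeated. A three-gel timetable should thus reserve about 3.5 hours before the second casting and the same before the third.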